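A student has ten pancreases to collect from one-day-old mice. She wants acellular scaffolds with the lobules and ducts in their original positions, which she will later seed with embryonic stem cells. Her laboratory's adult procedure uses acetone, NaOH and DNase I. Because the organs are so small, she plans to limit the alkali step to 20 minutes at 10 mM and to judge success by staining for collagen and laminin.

**1. Why is a gentler version of the adult procedure insufficient?**

Even this mild exposure leaves newborn scaffolds collapsed, with interrupted basement membranes. The immature matrix is probably too weak to stand once its cells leave. Collagen and laminin remain, so their presence alone would falsely reassure her.

**2. What should she add, and when?**

She should crosslink the freshly dissected organs before acetone or any lysis, while cells still hold everything in position. She agitates them for 5 minutes at room temperature in freshly made 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, rinses well, and continues as planned. EDC, a carbodiimide, bonds carboxyl groups to amines. Unlike aldehydes, it is thought to remain outside intact cells, leaving them removable and the scaffold suitable for seeding.

**3. How should she judge the outcome?**

Because the structural evidence is qualitative, she should compare native tissue with treated and untreated scaffolds herself. Success means open acini and ducts, unbroken laminin and collagen IV, and no nuclei or cytoplasm. Lingering E-cadherin could indicate excessive crosslinking.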